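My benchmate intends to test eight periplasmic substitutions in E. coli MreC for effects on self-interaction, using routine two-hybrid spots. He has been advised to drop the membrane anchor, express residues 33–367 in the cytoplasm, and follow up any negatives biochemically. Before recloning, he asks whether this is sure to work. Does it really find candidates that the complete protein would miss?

Yes, for MreC it does. With the anchor retained, some mutants look wild type even though their domains alone lose signal, so they get overlooked. That does not promise hits among his eight, since other mutants are positive both ways.

He should make both tagged domains with each substitution and no signal peptide. Because breakdown or misfolding could also erase the color, he should immunoblot negatives for breakdown and retest them by crosslinking full-length MreC in a cysteine-free background with L108C added. The advice is sound, and he should reclone.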